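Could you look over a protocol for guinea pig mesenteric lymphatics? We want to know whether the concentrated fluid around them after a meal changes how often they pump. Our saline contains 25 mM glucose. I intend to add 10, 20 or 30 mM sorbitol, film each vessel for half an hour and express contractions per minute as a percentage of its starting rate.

Use mannitol instead. Sorbitol slows rat diaphragm lymphatics even at unchanged osmolarity, so your series could confuse dose with osmotic effect, and percentages would not fix that.

First compare frequency at 25 and about 5 mM glucose, since high glucose can suppress pumping. Equilibrate without mannitol at a non-suppressive level. Then compare mannitol-containing and glucose-only baths at equal osmolarity, and keep total mannitol exposure, baseline included, within the period when they agree. That is only about 20 minutes in rat diaphragm, so your guinea pig recordings may need shortening.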